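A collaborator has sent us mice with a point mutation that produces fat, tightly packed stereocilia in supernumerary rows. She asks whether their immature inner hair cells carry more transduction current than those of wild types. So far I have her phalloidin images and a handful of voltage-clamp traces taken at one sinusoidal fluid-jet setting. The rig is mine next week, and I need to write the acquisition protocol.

These traces arise when moving fluid deflects stereocilia and tensions their tip links, so they count only the channels that the motion manages to open. Her packed bundles may yield too little to engage every row. More vigorous oscillation could separate the rows and abolish current, leaving me with an underestimate either way.

I will instead find where the response levels off with the bundle intact, and lock that amplitude. Each sweep will contain two equal bursts with a sustained excitatory offset introduced between them. The offset will begin at roughly a fourth of the peak drive and rise gently for as long as the later response grows and the bundle stays whole.

For both genotypes I will tabulate the mean peak-to-peak currents, I1 and I2, and R = I2/I1. An R exceeding one suggests otherwise hidden current. Since this is not well validated, I need offset-free sweeps as controls, plus a final small stimulus to detect damage. Larger reproducible mutant currents would fit with working extra rows, although they would not tell her where the channels sit.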